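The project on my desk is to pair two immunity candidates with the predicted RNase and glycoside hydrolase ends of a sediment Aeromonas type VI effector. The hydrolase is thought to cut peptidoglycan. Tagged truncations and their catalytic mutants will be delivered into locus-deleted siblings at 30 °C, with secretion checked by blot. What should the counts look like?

All these controls examine the sender, and none asks whether the receiver can respond. With an unresponsive receiver, active and inactive agents give the same reading, and adding protection changes nothing.

So both ends may reduce the counts, but the hydrolase could equally well match its catalytic mutant despite a good secretion band. I might then wrongly discard it and its immunity partner. I can't put odds on that, since such resistance is unexplained and little documented.

Siblings without immunity can survive a functional, delivered domain, so I'll plan a second panel in E. coli, after checking its sensitivity by expression, periplasmic for the hydrolase. I'll remove the attacker's other antibacterial effectors and verify that it still secretes Hcp without background killing. Then I'll repeat the mapping with vector, each candidate and both, starting at 4:1 for four hours and comparing log counts within each species.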